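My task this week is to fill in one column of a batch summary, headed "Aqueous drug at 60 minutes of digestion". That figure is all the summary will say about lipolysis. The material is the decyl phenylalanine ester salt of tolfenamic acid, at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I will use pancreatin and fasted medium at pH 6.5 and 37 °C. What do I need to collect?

I should collect the 60-minute sample from replicate digestions and report it in the usual way.

The formulation did give me pause. This salt, in this vehicle, drops out of the aqueous phase into dense oil and some precipitate within minutes of enzyme going in, and most of it comes back by the hour. That causes trouble when someone treats the final value as the minimum, or reads high starting and finishing values as proof that the drug stayed aqueous. For either claim I would need early samples.

My column makes neither claim. It asks for the concentration at 60 minutes, and an aliquot taken then measures exactly that, whatever route the drug took to get there. A 5-minute result would not alter the number I enter.

So the job runs as follows.

1. I will disperse a weighed amount of formulation in the medium at pH 6.5 and 37 °C, and start the clock when I add pancreatin.

2. I will record the enzyme and titrant volumes so that I can account for dilution.

3. At 60 minutes I will withdraw an aliquot and inhibit lipase straight away, so that digestion does not run on in the tube.

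4. I will spin it at 9,800 g for 15 minutes at 37 °C, using the same settings for every replicate.

5. I will draw off the aqueous phase, staying clear of the pellet and any oil sitting just above it.

6. I will assay it, apply the dilution correction and calculate the mean and spread across runs.

The heading already states the time, so it describes the result accurately. I will state the correction and spin conditions beneath the table and go ahead with one sampling time per run.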